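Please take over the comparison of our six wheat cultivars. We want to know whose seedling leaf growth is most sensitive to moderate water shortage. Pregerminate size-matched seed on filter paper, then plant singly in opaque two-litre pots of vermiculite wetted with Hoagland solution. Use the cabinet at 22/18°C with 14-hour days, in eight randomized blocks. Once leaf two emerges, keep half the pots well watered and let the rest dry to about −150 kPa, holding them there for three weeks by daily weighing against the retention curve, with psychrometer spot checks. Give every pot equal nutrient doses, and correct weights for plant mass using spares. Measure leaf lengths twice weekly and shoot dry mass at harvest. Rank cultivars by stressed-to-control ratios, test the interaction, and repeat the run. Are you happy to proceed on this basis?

Watering by weight comes from work in soil, where pot mass is a usable guide to what roots experience, so we should see whether that carries over to vermiculite. Its large pores drain early, and its conductivity falls sharply as it dries. Near −150 kPa, a small loss of water can shift the potential appreciably, and root surfaces may be drier than the bulk. However, we have one young plant in two litres, so daily withdrawal is modest, and the psychrometer checks the retention curve independently. We also need a comparable moderate stress more than an exact value.

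The same large reservoir means that drying could take a few weeks, as a rough estimate, so plants will probably be tillering during treatment. Still, the three weeks are counted at the target, and twice-weekly leaf measurements follow the response as it develops. Much of the early loss will be surface evaporation, which is similar across cultivars. Daily topping up then prevents larger plants from drifting into progressively harsher drought, while the spares correct for their mass.

Could we be measuring nutrition or salt instead? Vermiculite exchanges cations, and drying concentrates the Hoagland solution, but every cultivar receives the same medium and nutrient doses. The psychrometer senses osmotic as well as matric potential, so substantial salt buildup would show. Vermiculite also stays fairly well aerated when wet and does not harden as it dries, making oxygen shortage and mechanical resistance unlikely confounders.

Finally, inherent vigour could be mistaken for tolerance. Matched seed and stressed-to-control ratios account for much of that, and the interaction tests whether sensitivities really differ. Successive lengths give us leaf growth directly, with shoot mass as supporting evidence.

I am happy to proceed as planned. Some uneven moisture after watering remains a risk, but it seems unlikely to reorder cultivars with meaningfully different responses. I am fairly confident that we can identify the most sensitive ones under these conditions, although close neighbours may remain tied.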